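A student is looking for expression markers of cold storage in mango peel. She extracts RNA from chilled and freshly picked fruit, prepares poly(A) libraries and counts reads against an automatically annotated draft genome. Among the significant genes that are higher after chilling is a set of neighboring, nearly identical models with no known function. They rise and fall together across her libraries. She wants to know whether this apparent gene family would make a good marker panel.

**1. What should she rule out first?**

The models may be ribosomal DNA annotated as genes, as dozens are in soybean Wm82.a2. Extra rRNA in the chilled libraries would lift them all past significance, fold-change and abundance filters, making one difference look like many. Whether her mango annotation shares this flaw has to be checked.

**2. How can she tell?**

She should run barrnap on the genome and find the models overlapping its predictions, then compare transcripts with organellar rRNAs too. For every library, she calculates f, the fraction of all reads matching rRNA, with each read counted once. Relative to mRNA, rDNA models should rise by about the chilled value of f/(1−f) divided by the fresh value.

**3. What follows if they are rDNA?**

She tallies them separately, excludes them, and renormalizes and retests before choosing markers. Candidates that still track f within a group are doubtful. These precautions are reasoned but unvalidated, and only a separate assay on unselected RNA could establish that chilling changes rRNA itself.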